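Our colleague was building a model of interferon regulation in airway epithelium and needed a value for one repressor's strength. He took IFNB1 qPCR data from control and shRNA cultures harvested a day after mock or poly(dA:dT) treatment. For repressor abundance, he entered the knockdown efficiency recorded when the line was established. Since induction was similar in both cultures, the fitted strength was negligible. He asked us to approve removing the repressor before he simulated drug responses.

We advised waiting, because the fit treats a resting measurement as valid throughout stimulation. Transfected DNA can undo some or all of an shRNA knockdown within a day while leaving control expression steady. The model would then mistake a vanished perturbation for a powerless repressor.

The essential input is repressor mRNA from the same harvests as IFNB1. He should compute ΔCq by subtracting reference Cq, then R = 2^−(ΔCq_shRNA − ΔCq_control) for mock and stimulated cultures separately. Testing the shRNA-by-treatment interaction on ΔCq for both genes, and plotting against mock controls, will show whether the lines converged.

Should this remaining fraction rise to about 1, these data cannot justify deleting the term. He should refit using knockout or acute inhibitor data, which are independent of silencing, and test the prediction that overexpression weakens induction.

We also requested a protein time course, since sustained depletion would rule this explanation out. He should not add a feedback loop merely because the transcript returns. Evidence for rebound is limited, and impaired silencing or transfection effects remain possible causes.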